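An antibody reports only the sites it can recognise, so an abundant target can seem rare.

On blots, the antibody WUE-4 gives a weak signal from the lipid carrier ApoE when that protein bears sialic acid sugars, possibly because they cover its binding site. Secreted ApoE can carry more of them, so secretion is underestimated.

Similarly, an HIV envelope protein can be plentiful on cells yet barely stain with antibodies against its receptor-binding site, which a nearby sugar chain shields. Antibodies aimed elsewhere reveal it. In both cases, the condition of one site is mistaken for quantity.

**Exercise.**

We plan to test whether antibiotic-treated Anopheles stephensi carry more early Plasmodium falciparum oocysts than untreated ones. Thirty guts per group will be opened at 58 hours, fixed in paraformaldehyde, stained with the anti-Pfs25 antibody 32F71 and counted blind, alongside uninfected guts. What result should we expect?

**Solution.** The count rests on a single site, which is chemically treated before detection. Anything that changes such a site can lower the signal without removing the target. Here Pfs25 corresponds to the two proteins, and the fixative to their sugars. Both groups may look empty, falsely suggesting that antibiotics make no difference.

Clone 32F71 apparently fails on paraformaldehyde-fixed ookinetes, probably because its epitope is altered, and fixed oocysts cannot be assumed to stain. Uninfected guts are blank either way, so they give no warning. Instead, stain intact, unfixed guts at 56–62 hours with FITC-32F71 in PBS without detergent. Titrate the antibody, starting with 30 minutes at room temperature, then wash and image promptly within containment. Keep some of each group for conventional oocyst counts on day 10.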